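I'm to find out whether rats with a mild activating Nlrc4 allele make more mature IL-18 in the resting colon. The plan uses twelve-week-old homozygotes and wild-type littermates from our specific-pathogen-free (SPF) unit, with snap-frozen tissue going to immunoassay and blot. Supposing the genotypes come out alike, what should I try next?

I'm calling the controls "resting" only because we won't have treated them. If a system arrives already stimulated, further stimulation looks feeble. Maltose-binding protein purified from mammalian cells can ignore maltose, probably because it is already clamped around a host molecule.

In mice, commensals induce intestinal IL-18, apparently enough to hide a slightly overactive inflammasome even between littermates. I suspect the same in rats, so a tie could make me dismiss an active allele.

I'll check serum IL-18 first, since a difference there would help justify germ-free rederivation. Then I'll compare both genotypes germ-free and SPF, assaying all four groups together. Wild-type IL-18 should collapse without microbes, while the mutant's may persist. I'll accept masking if the genotype gap widens in the isolators, with a stronger cleaved band in mutants.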